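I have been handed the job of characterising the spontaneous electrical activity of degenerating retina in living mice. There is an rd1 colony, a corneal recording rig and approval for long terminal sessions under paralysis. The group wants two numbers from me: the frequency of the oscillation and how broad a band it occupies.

Most people would reach for urethane, since it lasts all session. But I would then be measuring a drug-altered rhythm, slowed to 7-8 Hz and only about 1 Hz wide. Its tidiness would fool me.

I'll use ketamine/xylazine (87.5/10 mg/kg intraperitoneally), without diazepam. That should give 10-15 Hz, like isolated retina, with a width near 5 Hz, even under paralysis and ventilation. I must establish top-ups in unparalysed mice first, then watch heart rate continuously. Supporting evidence is slim, with nothing from awake mice, so I'll check against isolated retina.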